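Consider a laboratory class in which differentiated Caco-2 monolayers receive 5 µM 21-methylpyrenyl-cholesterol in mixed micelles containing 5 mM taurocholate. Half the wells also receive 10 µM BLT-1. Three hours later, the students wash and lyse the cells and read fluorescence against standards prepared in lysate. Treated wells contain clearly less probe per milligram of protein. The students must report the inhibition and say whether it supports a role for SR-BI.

An uptake assay reveals a receptor only if the tracer depends on it. Trouble arises with 22-NBD-cholesterol, whose signal in such cultures remains near control values under BLT-1, however many wells are used. That probe behaves inconsistently across laboratories and needs checking in one's own cells, even as a passive comparator.

This class used the pyrene analogue in micelles, for which a decrease exceeding 60% is expected, so the ordinary analysis applies. Calculate percent inhibition as 100 × (1 − treated/vehicle), give a confidence interval across independent cultures, and report the decrease as supporting SR-BI involvement.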